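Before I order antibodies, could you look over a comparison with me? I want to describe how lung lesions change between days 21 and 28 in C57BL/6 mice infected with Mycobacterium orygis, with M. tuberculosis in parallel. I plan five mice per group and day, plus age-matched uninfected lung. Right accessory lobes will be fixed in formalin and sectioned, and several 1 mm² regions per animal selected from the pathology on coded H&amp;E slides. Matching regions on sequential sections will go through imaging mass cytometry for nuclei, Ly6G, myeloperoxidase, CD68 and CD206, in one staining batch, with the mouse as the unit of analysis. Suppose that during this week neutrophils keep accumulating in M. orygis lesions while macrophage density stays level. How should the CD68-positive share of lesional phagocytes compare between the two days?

A neutrophil entering one of these lesions is short-lived, and may die in place or be eaten by a macrophage. Formalin then preserves whatever state it has reached. Ly6G and myeloperoxidase can therefore mark debris or macrophage contents, while crowded neutrophils can pick up CD68 signal from neighbours or show a little themselves. To erase the expected trend, though, a large fraction of the new neutrophils would have to be lost or counted as macrophages. That is unlikely if you count nucleated cells, distinguish CD68-bright macrophages from Ly6G-positive neutrophils, and score necrotic areas separately.

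Choosing regions by pathology could also mislead if you sampled cellular rims on one day and neutrophil-rich cores on the other. However, your question concerns lesions, so they are the right thing to sample, and several regions per mouse from coded slides make such a systematic switch unlikely. The results simply won't describe the whole lung.

You should expect the CD68-positive share of phagocytes in M. orygis lesions to be lower on day 28 than on day 21, because the denominator grows while macrophage density holds. For illustration, if the two populations start equal and neutrophils double, the share falls from 50% to 33%. Report cells per mm² alongside it so that nobody reads the fall as macrophage loss. Your panel suits this comparison, so go ahead with clones validated for formalin-fixed mouse tissue.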